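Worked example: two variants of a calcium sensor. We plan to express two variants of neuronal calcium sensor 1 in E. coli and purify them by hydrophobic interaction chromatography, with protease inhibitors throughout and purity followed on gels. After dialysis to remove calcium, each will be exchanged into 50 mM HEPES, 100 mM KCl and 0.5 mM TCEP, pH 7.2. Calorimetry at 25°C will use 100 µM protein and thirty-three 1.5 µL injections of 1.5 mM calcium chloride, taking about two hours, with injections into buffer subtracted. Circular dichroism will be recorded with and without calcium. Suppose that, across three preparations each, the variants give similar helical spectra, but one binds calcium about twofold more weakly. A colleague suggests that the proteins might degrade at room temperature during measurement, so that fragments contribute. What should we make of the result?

For degradation to explain your result, a substantial fraction of one variant would have to be cleaved within about two hours, reproducibly in three preparations. Neuronal calcium sensor 1 is a compact, helical protein, and although its calcium-free form is more flexible, cleavage still needs a protease. After purification with inhibitors and gel checks, little should remain, and 25°C at pH 7.2 is mild. A few percent of inactive fragments would mainly lower the apparent stoichiometry, with little effect on affinity. The similar helical spectra also argue against extensive breakdown, though they would not reveal a small clip. Running the recovered calorimetry sample on a gel is an easy way to answer your colleague, but I would expect intact protein.

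Residual calcium is another possibility, because dialysis can leave some on tight EF-hand sites. Unequal occupancy could shift the fitted affinity, but it would need to differ consistently between variants and should also show up as different stoichiometries or a shortened first phase. Nothing you describe suggests that. Your titration delivers roughly four calcium ions per protein in a typical 200 µL cell, enough to cover the three functional sites.

I would take the result at face value: the variants have similar overall secondary structure, and one has about twofold lower apparent calcium affinity under these conditions. That corresponds to roughly 0.4 kcal/mol, which a local change can easily produce without altering the helical spectrum. Degradation is an unlikely explanation and gives you no reason to redesign the experiment.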